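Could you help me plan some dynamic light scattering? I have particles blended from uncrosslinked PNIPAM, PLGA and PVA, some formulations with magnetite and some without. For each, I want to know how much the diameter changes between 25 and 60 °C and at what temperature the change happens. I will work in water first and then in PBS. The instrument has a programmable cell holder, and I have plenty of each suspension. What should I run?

Most people would start with small temperature steps and a hold at each, hoping to get both answers from one curve. That assumes one size per temperature. In water, however, these blends end up larger when they cross the transition slowly, and every hold slows the crossing. Magnetite-loaded particles that would roughly halve in diameter on rapid heating barely shrink at 0.1 °C/min, so you could discard a good formulation. Longer holds are unlikely to recover the difference.

Give each question its own run.

1. Choose one concentration and keep it throughout. Record the size distribution in water at 25 °C.
2. Heat straight to 60 °C with no stops, and measure again. About 13 °C/min with 30 seconds of equilibration works in water. This uninterrupted heating matters more than anything else in the plan.
3. Cool to 25 °C and check that the starting distribution comes back.
4. Report both diameters with the heating rate actually achieved, because the hot size belongs to that rate. Say whether you used volume or intensity weighting, since free chains gathering into globules can move the two in opposite directions.
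5. Find the transition in a separate run, for example in 1 °C steps from 30 to 36 °C.
6. Repeat the jump in PBS, reading promptly at the same delay for every sample. Free PNIPAM at 70 °C in PBS goes on aggregating for hours. It isn't established whether PVA-stabilised blends do too, so treat an upward drift as possible aggregation and compare it with a water control instead of waiting for it to level off. Report the medium and time since heating.
7. Use fresh aliquots for PBS repeats, as brief cooling may leave precipitate undissolved.

Quote the size change from the jumps and the transition temperature from the steps.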